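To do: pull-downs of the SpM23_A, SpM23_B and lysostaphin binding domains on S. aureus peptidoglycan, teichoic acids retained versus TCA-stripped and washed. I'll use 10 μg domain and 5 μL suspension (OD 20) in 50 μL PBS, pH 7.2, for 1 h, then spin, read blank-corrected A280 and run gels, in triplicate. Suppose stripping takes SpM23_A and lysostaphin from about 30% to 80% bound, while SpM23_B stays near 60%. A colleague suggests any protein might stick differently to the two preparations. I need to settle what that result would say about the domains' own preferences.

Ten micrograms of a roughly 11 kDa domain is about 0.9 nmol, or 18 μM. The suspension supplies roughly tens of micrograms of wall, containing tens of nanomoles of peptidoglycan subunits, so capacity is plausible even if only some are accessible. Starting A280 should be roughly 0.3 to 0.5 per centimetre, making a fall from 70% to 20% free protein readily measurable, with gels confirming it.

Nonspecific sticking is a fair concern, but it would have to capture an extra 5 μg of two domains and essentially none of a similarly sized relative. Liquid trapped in the small pellet cannot do that, and generally increased stickiness should also raise SpM23_B. At 60% bound, SpM23_B has room to move either way, unless its remainder happens to be inactive. The bound-to-free ratio rises about ninefold for the other two while its ratio stays constant, so it already provides a useful internal comparison.

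The result would support real differences between the domains. SpM23_A and lysostaphin prefer stripped peptidoglycan, consistent with teichoic acids hindering their binding, whereas SpM23_B shows no net preference in PBS at pH 7.2. Indiscriminate sticking is an unlikely explanation, although the assay does not distinguish steric from electrostatic causes.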